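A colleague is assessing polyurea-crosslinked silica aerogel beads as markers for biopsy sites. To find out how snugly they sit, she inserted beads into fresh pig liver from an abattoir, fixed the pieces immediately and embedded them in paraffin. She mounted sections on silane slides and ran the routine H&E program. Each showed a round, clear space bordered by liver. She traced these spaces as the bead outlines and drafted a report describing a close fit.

Using a standard adhesive slide is normal for liver, but it is unreliable for holding this aerogel. The material withstands embedding and microtomy, then readily separates from silane in the first stages of staining. Her clear spaces are probably places from which bead slices washed away, especially since retained aerogel picks up some color. An empty outline cannot show whether a bead filled the cavity or sat loosely inside it, so the claim of a close fit is unsupported.

She should return to the blocks and mount fresh 5 µm sections on glass coated with egg albumin, which can preserve the bead's position through H&E and coverslipping. Switching to Superfrost or poly-L-lysine would invite the same loss.

Because albumin has had little testing with this material, she should begin with one liver section and a section of an unused bead, confirming that aerogel is visible both before wax removal and on the finished slide. She can then measure the distance from bead to liver directly. Wherever a block is exhausted, the report should list the fit as not assessable.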